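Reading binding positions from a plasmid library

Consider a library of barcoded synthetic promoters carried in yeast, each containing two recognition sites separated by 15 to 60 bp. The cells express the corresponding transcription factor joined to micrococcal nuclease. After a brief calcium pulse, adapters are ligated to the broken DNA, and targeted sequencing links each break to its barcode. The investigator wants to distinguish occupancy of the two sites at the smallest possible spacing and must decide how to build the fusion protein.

A tethered nuclease is anchored at the protein's terminus, which may lie far from the recognition site. This is as true on a plasmid as on a chromosome. Removing linker residues therefore need not draw cuts inward. A flexible tail makes the deletion almost irrelevant, while a domain that props the terminus away from DNA may leave the enzyme unable to cut. This explanation is plausible but unproven, and short linkers suit some proteins.

Begin with the customary tether of roughly 33 residues, counting the triple FLAG and cloning residues, and mature MNase (residues 83–231). Inspect what separates each terminus from the DNA-binding domain. Changing the tagged end can alter which flanks are cut and is the more promising adjustment. Any shortened version should be run beside the long one.

Verify calcium-dependent cleavage before introducing the library, and choose a digestion time within 10–60 seconds. Subtract an equally depth-normalised free MNase control. Include single-site promoters and individual site knockouts, since their oriented profiles reveal which peaks belong to each member of a pair.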